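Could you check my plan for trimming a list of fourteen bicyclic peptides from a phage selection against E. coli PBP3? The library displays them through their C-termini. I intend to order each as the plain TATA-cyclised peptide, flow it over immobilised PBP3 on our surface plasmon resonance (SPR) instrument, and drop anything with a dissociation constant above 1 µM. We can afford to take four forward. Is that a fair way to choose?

Yes, it is. The time to distrust a weak result is when it comes from a peptide carrying a dye. In direct fluorescence polarisation, fluorescein on the phage-fused C-terminus can make a bicyclic peptide look at least a hundredfold weaker than fluorescein on the N-terminus. That is known for just one PBP3 binder, but it is reason enough to measure a hit unlabelled before rejecting it. Your peptides are plain, and SPR detects them without a dye, so you are already making that measurement.

I would run it as follows.

1. Confirm the mass, purity and concentration of each cyclised peptide, since an error in concentration carries into the affinity.
2. Immobilise PBP3 and prepare a reference surface. If you have a known binder, inject it to confirm that the protein is active.
3. Run a concentration series for each peptide, extending above your 1 µM cutoff as solubility allows and low enough to define the tight binders. Include buffer blanks, and match any DMSO between the samples and the running buffer.
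4. Subtract the reference and blank responses. Fit the kinetics to obtain Kd = koff/kon, or fit the plateau responses where binding reaches equilibrium.
5. Check that the fitted curves follow the data, and repeat with independently prepared dilutions. The repeats must agree closely enough to separate the peptides, especially those near fourth place.

There is no need to order fluorescent versions for this decision. With an active surface and reproducible curves, a weak value describes the peptide itself. Drop the hits above your cutoff and take forward up to four of the tightest that remain.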